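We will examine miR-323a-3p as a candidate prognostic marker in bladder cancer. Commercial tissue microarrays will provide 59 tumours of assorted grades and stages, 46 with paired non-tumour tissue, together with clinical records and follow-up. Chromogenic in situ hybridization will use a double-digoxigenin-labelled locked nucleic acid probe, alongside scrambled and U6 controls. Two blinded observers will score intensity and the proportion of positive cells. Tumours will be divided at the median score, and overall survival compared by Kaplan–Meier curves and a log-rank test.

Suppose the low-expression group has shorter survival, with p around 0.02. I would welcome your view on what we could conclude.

The first thing I would look at is which tumours ended up in the low-expression group. Stage and grade strongly predict survival in bladder cancer, particularly the divide between non-muscle-invasive and muscle-invasive disease, and microRNA expression often falls as tumours lose differentiation. If about half your patients died, a p value of 0.02 would correspond to a hazard ratio of roughly 2 to 2.5. A substantial excess of advanced tumours in the low group could produce much or all of that. The association would still be real, but the stain might add nothing to the pathology report.

I would also consider whether weak staining reflects poor RNA preservation. Large cystectomy specimens can fix differently from small resections, and they tend to come from patients with worse disease. To explain the result, however, degradation would have to move a fair number of poor-prognosis cases below the median, and damage on that scale should generally show in U6. If U6 is comparable between groups and the scrambled probe is clean, this is an unlikely explanation.

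You could conclude that low miR-323a-3p is associated with shorter overall survival in this cohort on unadjusted analysis, which supports it as a candidate prognostic marker. You could not yet say that it predicts outcome independently of stage and grade, or that its loss drives progression. Lower expression than in the paired non-tumour tissue would not settle either point. I would tabulate expression against stage and grade, then fit a small Cox model containing the expression score and stage, adding grade or age only if the number of deaths permits. Watch how far the hazard ratio moves, since significance is easily lost with 59 patients. If it holds steady, the marker may carry additional information, whereas a collapse towards one would suggest that it mainly tracks advanced disease.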